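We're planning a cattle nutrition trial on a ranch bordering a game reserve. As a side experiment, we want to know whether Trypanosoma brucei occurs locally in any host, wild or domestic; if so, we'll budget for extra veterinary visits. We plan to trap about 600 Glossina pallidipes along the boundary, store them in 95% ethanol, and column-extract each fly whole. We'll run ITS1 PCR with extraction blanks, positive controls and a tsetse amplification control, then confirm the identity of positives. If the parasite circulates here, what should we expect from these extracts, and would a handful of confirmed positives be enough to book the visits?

A whole-fly extract contains DNA from the gut, mouthparts and salivary glands, including any recent blood meal. Mature salivary gland infections with T. brucei are rare, usually well below 1% of flies, but your PCR will also detect midgut infections and recently swallowed parasites. A positive therefore need not mean an infectious fly. That would undermine an estimate of transmission, but you are asking whether the parasite occurs in any local host, and even DNA in a blood meal had to come from an infected animal within the fly's range.

Missing the parasite is another possibility. G. pallidipes feeds readily on cattle, buffalo, bushbuck and warthog, so it samples the relevant hosts. If I guess that 1% of flies carry detectable DNA, you would expect about six positives, and even at 0.5% you would have about a 95% chance of finding at least one. Ethanol preserves DNA well, columns remove most inhibitors, and your tsetse control will expose failed extracts. You should expect mostly negatives, a few to perhaps a few dozen T. brucei positives, and quite possibly more T. congolense and T. vivax, which are themselves important cattle pathogens.

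The most plausible route to a mistaken positive is identity, since ITS1 does not reliably separate T. brucei from T. evansi or T. equiperdum. However, T. equiperdum is a venereal parasite of equids, and T. evansi cannot establish in tsetse, so it would appear only briefly after an infected meal. Several positives in a natural vector beside a game reserve are much better explained by T. brucei. Your blanks and confirmation step address contamination and misread bands.

With clean controls, there is little risk that a handful of confirmed positives would mislead you about local presence. Run the survey as planned, and book the visits if you find them.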